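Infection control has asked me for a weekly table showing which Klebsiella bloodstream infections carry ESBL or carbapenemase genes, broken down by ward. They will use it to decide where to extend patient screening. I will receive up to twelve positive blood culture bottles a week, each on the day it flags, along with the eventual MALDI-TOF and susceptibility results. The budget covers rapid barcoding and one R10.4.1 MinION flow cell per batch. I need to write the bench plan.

The table is only useful if an undetected gene is probably absent. That takes coverage, and coverage takes pores that survive overnight, so DNA purity is my priority.

Stripping out human cells looks like a way to gain depth, but the culture has done most of that work. With a host fraction h of around 0.3–0.4, the most I could gain is 1/(1−h), roughly 1.6-fold. Depleted extracts can kill pores quickly, and beads may not rescue them. I could lose the week's only flow cell, so I will extract directly.

1. I will withdraw 1–1.5 mL of broth within about a day of flagging.
2. I will follow the standard QIAamp BiOstic Bacteremia protocol, including its pelleting, bead beating and inhibitor removal, with no differential spin, selective lysis or washing beforehand.
3. I will measure concentration fluorometrically and record both absorbance ratios. A normal A260/280 alone does not clear a sample.
4. Anything under 2.2 for A260/230 or 1.8 for A260/280 gets a 1.8× AMPure XP cleanup and a second measurement. Persistent failures stay out, since they endanger every barcode.
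5. I will use 200 ng per barcode for up to about twelve samples. Adaptive sampling stays off because its early advantage does not last.
6. I will remove human reads computationally, confirm the species and search for resistance genes.
7. I will calculate coverage as Klebsiella bases divided by genome size. Reaching 25× on 5.5 Mb needs about 140 Mb, so I will allow 15–20 hours. Negatives below that depth go into the table as unresolved, and phenotypic testing continues regardless.

The purity thresholds are rules of thumb, and it is clearer that depletion is unnecessary than that it is harmful. I will first try a few bottles with negative controls, checking pore survival, h and agreement with MALDI-TOF. Only if human DNA limits coverage will I test depletion, using split samples on separate flow cells and comparing microbial bases per hour.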